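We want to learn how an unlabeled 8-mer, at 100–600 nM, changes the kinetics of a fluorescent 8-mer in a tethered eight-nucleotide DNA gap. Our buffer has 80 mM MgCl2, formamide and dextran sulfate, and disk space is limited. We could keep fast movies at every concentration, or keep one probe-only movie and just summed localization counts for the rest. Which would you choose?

A summed count merges two quantities, how often something arrives and how long it stays. You can recover one from the total only if you know the other. A rival for the same site may change both, probably because it can dislodge an occupant as well as take an empty place.

The economical option would force you to assign the probe-only dwell to every condition. You could report overlong dwells and exaggerated blocking, having deleted the data that would expose the error.

Keep the fast movies. At these concentrations a complementary oligo can markedly cut dwell time, and it needs no engineered toehold to do so. The effect isn't consistent across labs, which makes your own measurement necessary. Run separate matched and single-mismatch titrations, each including zero. At every point, extract localizations per molecule, event frequency and the dwell distribution, allowing two exponential components. Check that a shorter exposure doesn't uncover many more events, and close with a competitor-free movie to detect lost sites. To save space, reduce the movies to per-molecule intensity traces at full time resolution.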